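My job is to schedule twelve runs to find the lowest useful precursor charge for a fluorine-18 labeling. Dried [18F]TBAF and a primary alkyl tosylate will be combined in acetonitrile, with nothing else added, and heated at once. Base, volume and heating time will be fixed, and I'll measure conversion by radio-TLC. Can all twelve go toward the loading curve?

Mixing everything at once can inflate an apparent precursor requirement if a mediator needs prior contact with one reactant. Copper-mediated boronate labeling can behave that way, probably because copper works better once it has bound fluoride.

That explanation needs a metal to prepare, though, and my vial contains none. Fluoride displaces tosylate directly, in a single substitution step, so there is no copper complex to form and no transmetalation to assist.

All twelve can go to the curve. I'll run four loadings on each of three days, shuffle their order daily, and mix and heat as written. Then I'll take the lowest charge that gives acceptable conversion on all three days.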